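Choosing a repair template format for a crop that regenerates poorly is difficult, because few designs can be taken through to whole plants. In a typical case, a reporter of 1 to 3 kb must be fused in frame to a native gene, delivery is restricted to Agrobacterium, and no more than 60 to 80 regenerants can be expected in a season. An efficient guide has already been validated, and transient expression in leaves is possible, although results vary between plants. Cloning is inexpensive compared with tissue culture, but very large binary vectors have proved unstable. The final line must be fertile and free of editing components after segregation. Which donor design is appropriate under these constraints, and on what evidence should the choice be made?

I would use a promoterless reporter with 0.5 to 1 kb homology arms on a compact geminiviral replicon, which raises donor copy number. Keep Cas9 and Rep outside the replicon, and destroy the guide site in the donor. A linear donor released by flanking guide sites is better if the reporter nears 3 kb, the vector is unstable or Rep impairs regeneration. A plain linear donor may yield no lines, so try adding U6 outside the right arm, reading back through the insert, within the released fragment. This can raise knock-in severalfold, possibly by opening the duplex, even where U6 at the left end does nothing.

Choose on precise insertion and regeneration in your crop, since rankings, including the better end for U6, may not transfer.

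1. Build the replicon, an uncut donor and three linear donors (no U6, left forward, right reverse), checking their integrity in Agrobacterium.
2. Compare them within leaves on at least six plants in three independent experiments, rotating positions and including controls without the target guide.
3. Measure insertion by junction digital PCR or long-amplicon sequencing, with one primer outside the arm. Mix donor with wild-type DNA to control for PCR artefacts, and do not rely on fluorescence, which can leak.
4. Test the best two in callus, because leaves divide little and cannot predict regeneration.

At 1% targeting, 70 unselected regenerants leave a roughly even chance of nothing, so screen calli first. If the gene is expressed there and a retained marker is acceptable, add 2A-linked selection.

Sequence the whole allele, then confirm fertility and absence of T-DNA, backbone and replicon in progeny. Keep fertile plants with an intact donor and Cas9 as a fallback, since targeting can occur in later generations.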